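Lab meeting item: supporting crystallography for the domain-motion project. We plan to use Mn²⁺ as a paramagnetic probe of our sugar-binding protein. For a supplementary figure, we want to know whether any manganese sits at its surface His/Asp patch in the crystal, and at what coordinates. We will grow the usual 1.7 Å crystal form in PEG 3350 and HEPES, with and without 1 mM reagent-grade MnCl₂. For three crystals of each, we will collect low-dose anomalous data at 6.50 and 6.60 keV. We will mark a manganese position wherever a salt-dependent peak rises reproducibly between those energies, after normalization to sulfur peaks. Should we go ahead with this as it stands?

Your two energies bracket the manganese K edge near 6.54 keV, with enough margin for its chemical shift and ordinary calibration error. Across that interval, manganese f″ rises from about half an electron to roughly four, while sulfur stays near 0.8. A peak that grows relative to sulfur therefore marks an atom with an absorption edge inside that narrow window.

A His/Asp patch could pick up zinc, nickel, copper or iron from reagent-grade salt, and the added chloride could also produce a salt-dependent peak. None of these has an edge between your energies, however, and neither does calcium or potassium, so their peaks would stay essentially flat. Cerium has a minor L edge in this region, but its fractional step is much smaller, and there is no plausible source of enough of it. Absorption, scaling and radiation damage could change peak heights between datasets, but low doses, sulfur normalization and three crystals per condition leave them no credible way to produce a reproducible, severalfold rise at one site.

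A missing peak could reflect poor anomalous data, but your sulfur peaks report that sensitivity directly. Above the edge, a manganese site at about one-quarter occupancy should be comparable to a similarly ordered sulfur. HEPES and PEG bind manganese weakly, so they should leave most of it available. Very weak or disordered binding could escape detection, as in any crystal structure. Lattice contacts could also create or block a site, but you are asking where manganese sits in the crystal, so that does not undermine the figure. A wavelength near 1.9 Å may cost some resolution at the detector edge while still locating the ion well.

There is very little risk of assigning manganese wrongly with this design. Go ahead as planned.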